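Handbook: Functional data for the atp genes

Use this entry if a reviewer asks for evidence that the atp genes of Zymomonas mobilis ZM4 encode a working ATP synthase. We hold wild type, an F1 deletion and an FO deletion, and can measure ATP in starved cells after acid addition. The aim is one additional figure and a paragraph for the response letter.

An ATP trace from intact cells reflects every reaction making or spending ATP, so a deletion can alter it indirectly.

1. Include all three strains, because the deletions disagree. Cells lacking F1 give no rise after acid and only a weak fold rise after glucose. Cells lacking FO respond to both.
2. Starve them for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate, so that their treatment matches.
3. Alongside each acid pulse, give a separate aliquot 5 mM glucose. This tests ATP production that requires no synthase.
4. Compare absolute ATP per biomass before and after glucose, since a high baseline can shrink a fold change. A smaller gain and lower final level than wild type flag an impaired blank.
5. Leave the traces unsubtracted. The F1 mutant's other ATP routes are in question, and the FO mutant's acid response is unexplained.
6. Send the reviewer both panels, stating that the loss of the acid-induced rise without F1 is consistent with synthase activity and quoting no percentage.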